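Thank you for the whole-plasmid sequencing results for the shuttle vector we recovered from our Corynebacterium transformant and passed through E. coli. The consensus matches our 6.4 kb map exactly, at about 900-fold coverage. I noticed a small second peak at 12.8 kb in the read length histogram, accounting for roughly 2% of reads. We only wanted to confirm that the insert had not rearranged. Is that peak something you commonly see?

Yes, that is a common finding, and it is no cause for concern. A peak at exactly twice the plasmid length is almost certainly a dimer, meaning two complete copies joined head to tail in one circle. Dimers arise by recombination or during replication, and small amounts turn up in many ordinary preps, even from recA cloning strains.

Your insert is confirmed. An exact match at 900-fold coverage is strong evidence, and dimer reads agree with the map because they contain the same sequence twice. A deletion or insertion would typically give a peak at some other length, or a discrepancy in the consensus. Strictly, the result describes the plasmid you recovered through E. coli, but that is the standard way to check a Corynebacterium transformant.

You can use the prep as it is, with no need to resequence. If you run it uncut on a gel, you may see a faint slower band from the dimer, while a single-cutting enzyme will reduce both forms to 6.4 kb. Should the dimer ever become a large share of a later prep, retransform a recA strain such as DH5α and pick a colony that gives mostly monomer.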